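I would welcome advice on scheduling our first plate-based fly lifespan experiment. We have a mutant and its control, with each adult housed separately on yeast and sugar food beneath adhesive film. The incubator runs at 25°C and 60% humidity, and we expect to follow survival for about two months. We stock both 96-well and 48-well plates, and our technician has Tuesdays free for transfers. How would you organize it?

Choose the 96-well plates and find help on two more days, because both genotypes should get fresh plates at intervals of two or three days. Left for a week, covered wells can accumulate beads of water that probably cause accidental deaths. If your mutant and control cope differently, you could mistake that for altered ageing. Your 48-well plates will not buy time and may worsen late survival. Few strains have been examined, so stretch the interval only if a full-length pilot of both genotypes and sexes, alongside vials, supports it.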